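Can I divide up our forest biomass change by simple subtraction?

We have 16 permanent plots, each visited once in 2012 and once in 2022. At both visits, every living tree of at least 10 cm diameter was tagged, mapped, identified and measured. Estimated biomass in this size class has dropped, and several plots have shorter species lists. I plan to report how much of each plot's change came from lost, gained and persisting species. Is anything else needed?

**Best answer:** Every qualifying tree is tagged and mapped, which makes this a complete census of the community you are describing. Your subtraction is fine.

A noise baseline matters when a net or trap catches only some of the individuals present. Species then drop off the list by chance, and comparing random halves of one catch shows how much apparent turnover that creates. Your lists involve no such draw, so halving them would only manufacture absences.

For each plot, loss is minus the 2012 biomass of species recorded only in 2012. Gain is the 2022 biomass of species recorded only in 2022. The persisting component is the 2022 biomass minus the 2012 biomass of species on both lists. Confirm that the three add up to the total change, and use the same biomass equations for both dates.

When writing up, define "lost" as having no living stem of at least 10 cm left in that plot. The species may well survive there as saplings or grow just outside the boundary.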